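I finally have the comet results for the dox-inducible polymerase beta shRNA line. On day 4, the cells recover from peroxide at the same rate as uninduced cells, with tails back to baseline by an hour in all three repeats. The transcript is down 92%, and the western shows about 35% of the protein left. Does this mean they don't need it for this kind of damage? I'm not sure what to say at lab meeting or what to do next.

No, you can't conclude that yet. With 35% of the protein left, there may be ample polymerase beta for this dose. Backup repair is also plausible, since even null cells often have only a mild peroxide phenotype.

At lab meeting, I'd say: "Reducing polymerase beta by about 65% did not detectably change recovery from peroxide in three experiments. We haven't yet tested near-complete loss."

I'd then do the following, in order:

- Extend dox to 7 to 10 days, refreshing it every two days, because protein can lag behind transcript. Aim for under 10%, measured against a dilution series of control lysate.
- Add MMS as a positive control, since alkylation repair depends more strongly on polymerase beta. Try 0.25 to 1 mM for 30 to 60 minutes, followed by alkaline comets and a survival assay.
- Sample peroxide recovery at 0, 5, 15, 30 and 60 minutes after treating on ice, because an early delay can disappear within an hour. Include a dox-treated control shRNA.

If deeper knockdown sensitizes cells to MMS while peroxide recovery stays normal, you have reasonable evidence that the enzyme isn't limiting for rejoining peroxide-induced breaks. If a delay appears, confirm it by rescue with shRNA-resistant cDNA. If the protein plateaus or neither response changes, move to a CRISPR knockout, which you would need anyway to call it dispensable.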